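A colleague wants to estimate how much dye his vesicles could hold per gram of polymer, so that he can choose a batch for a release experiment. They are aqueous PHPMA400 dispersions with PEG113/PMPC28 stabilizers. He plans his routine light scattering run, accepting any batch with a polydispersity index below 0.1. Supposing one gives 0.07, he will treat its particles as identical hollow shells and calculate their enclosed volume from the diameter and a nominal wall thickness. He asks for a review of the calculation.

The calculation depends on every particle being a vesicle of about the same size, and 0.07 establishes neither condition. In this system, a mixture of spheres and vesicles can give the same index as uniform vesicles. Polymer in solid spheres encloses no water compartment, so counting it as vesicle wall credits the batch with capacity it lacks. Width also matters, because each vesicle's enclosed volume goes as the cube of its inner radius.

He should keep light scattering as a screen, then inspect several transmission electron microscopy fields and exclude mixed-shape batches. That is the most important correction.

For the remaining batches, he should record small-angle X-ray scattering, starting at 1.0% w/w, and fit a vesicle model with distributions of radius and membrane thickness. A standard deviation near 15% of the mean mid-membrane radius is relatively narrow, whereas 30% is broad. The fit also replaces his nominal wall thickness with a measured one.

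He should take the vesicle-only batch with the smallest spread into the release experiment and calculate its capacity over the fitted distribution.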